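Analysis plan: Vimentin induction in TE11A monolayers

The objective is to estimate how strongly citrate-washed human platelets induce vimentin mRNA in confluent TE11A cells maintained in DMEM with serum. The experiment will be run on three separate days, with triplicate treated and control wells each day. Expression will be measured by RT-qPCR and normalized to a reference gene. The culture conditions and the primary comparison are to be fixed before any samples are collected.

The primary comparison will be platelets plus 2 mM EGTA against 2 mM EGTA alone. Ordinary medium supports induction but would underestimate the cells' capacity, because this dose strengthens the platelet-induced vimentin mRNA response in TE11A. It leaves baseline EMT gene expression unchanged, so the control remains a valid reference.

Wells will receive fresh medium, then EGTA, and immediately afterward platelets at about 2 × 10⁷/mL or buffer. At 18–20 hours, platelets will be rinsed off and RNA harvested.

The EGTA dilution will be checked before dosing. The specified concentration approximately equals the calcium in DMEM, whereas more than 3 mM almost abolishes induction, so an overdose would look like unresponsive cells.

For each day, ΔCt will be vimentin Ct minus reference Ct, and ΔΔCt will be the mean treated ΔCt minus the mean control ΔCt. Fold induction will be 2^(−ΔΔCt). Since the gain is not established for protein or invasion, conclusions will concern mRNA. We will report the three daily values and their geometric mean as the induction in DMEM with 2 mM EGTA.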